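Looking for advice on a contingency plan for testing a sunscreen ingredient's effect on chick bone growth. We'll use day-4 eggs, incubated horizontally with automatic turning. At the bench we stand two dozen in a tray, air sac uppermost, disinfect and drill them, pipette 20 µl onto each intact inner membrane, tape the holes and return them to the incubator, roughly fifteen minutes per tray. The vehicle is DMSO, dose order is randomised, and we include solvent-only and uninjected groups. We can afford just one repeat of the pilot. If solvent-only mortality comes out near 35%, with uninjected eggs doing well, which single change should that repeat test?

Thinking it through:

If uninjected eggs do well, incubation and egg quality are unlikely culprits, which leaves the solvent or the procedure. Fifteen minutes of cooling is normally tolerated at day four. Disinfected shells and intact membranes make infection or needle injury unlikely to kill a third of the eggs, and randomisation takes care of dose order.

The obvious move is to reduce or replace the DMSO. Yet 20 µl is tiny when dispersed through a whole egg, and changing it could compromise the solubility or dose of your ingredient. It would be much more dangerous if it reached the embryo before being diluted, so I want to know where the embryo is when you pipette.

At day four the yolk can still rotate, and the embryo tends to ride at its highest point. In a horizontal egg, that is under the upper side of the shell, away from the air sac. Standing the eggs upright while you disinfect and drill gives the embryo time to move up beneath the air sac. You then place neat DMSO directly above it and its vessels, separated by a thin membrane that offers little protection against this solvent. Returning the egg to horizontal afterwards may be too late, because DMSO penetrates quickly. Deaths concentrated in the first day or so would fit that explanation.

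I would use the repeat to test keeping the eggs horizontal throughout drilling, dosing and taping, delivering the same 20 µl onto the air sac membrane through the blunt end. Candle to confirm the embryo is clear of the site, and randomise some solvent-only eggs to the original upright handling for a direct comparison. I am moderately confident this will reduce mortality, and if it doesn't, the DMSO dose itself becomes the leading suspect.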